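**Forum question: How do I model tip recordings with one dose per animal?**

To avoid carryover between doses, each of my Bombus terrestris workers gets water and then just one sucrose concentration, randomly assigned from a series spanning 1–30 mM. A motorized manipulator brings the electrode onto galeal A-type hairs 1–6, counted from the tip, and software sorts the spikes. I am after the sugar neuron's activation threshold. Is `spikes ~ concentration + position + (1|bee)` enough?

**Best answer:** Keep only hairs 1–3 from each animal. Hairs 4–6 respond more strongly to water, and you cannot rely on software to distinguish that from sugar firing. Your position term assumes the excess is equal at every dose, but dissolved sugars can switch it off. Lost water spikes then cancel gained sugar spikes, hiding weak responses. Subtracting blanks has the same weakness.

Fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)` and take the lowest dose significantly above water, adjusting for multiple comparisons. The positional difference is thinly documented, so verify it in your water traces first.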